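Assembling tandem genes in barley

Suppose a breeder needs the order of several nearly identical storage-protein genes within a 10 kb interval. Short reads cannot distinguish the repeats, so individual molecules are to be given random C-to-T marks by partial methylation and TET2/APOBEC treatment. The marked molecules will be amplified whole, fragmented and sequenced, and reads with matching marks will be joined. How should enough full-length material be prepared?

Marked reads originate in a PCR containing dCTP and 5-methyl-dCTP at 1:1, which methylates about 40–60% of cytosines at random. After an aliquot is reserved for sequencing the original bases, TET2 protects the methylated positions and APOBEC deaminates all the others.

With the pattern fixed, the methylated nucleotide appears to have finished its job. However, converted molecules of this length amplify poorly or not at all with standard dNTPs, and efficiently when 5-methyl-dCTP is present. It should therefore go into the second PCR too, where it pairs with G and preserves the marks. Use a long-range polymerase that accepts it and reads uracil, with nested primers whose sites largely resist conversion on one strand. The best ratio here is unsettled, so 1:1 is only a first attempt.

The effect is unexplained and was noticed in passing at a single human region. For barley, divide one converted sample between mixes with and without the additive, at equal total cytosine nucleotide, magnesium and cycling. Adopt the additive if it gives more full-length product on a gel, and use standard dNTPs if they do at least as well.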